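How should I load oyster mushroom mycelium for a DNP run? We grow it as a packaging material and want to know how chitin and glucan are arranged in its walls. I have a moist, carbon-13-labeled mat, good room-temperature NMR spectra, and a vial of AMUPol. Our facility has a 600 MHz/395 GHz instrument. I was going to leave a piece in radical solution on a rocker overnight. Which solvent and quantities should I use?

Swap the rocker for a mortar and pestle. Intact mycelium looks like a sponge, yet mixing it with radical solution can give no enhancement at all, and extra hours will not rescue it. The likely obstacle is the dense, partly water-repelling wall, which keeps the radical away from the polymers you want to see. Grinding in the solution can bring the enhancement to roughly 30, which is worth about 900-fold in averaging time.

1. Make up fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume.
2. Wash the mycelium well, put about 5 mg of moist material in a small mortar, and add 50 µL of solution.
3. Grind thoroughly for 10–15 minutes with the solution present. This step matters most, so use a timer. A quick knead is no substitute.
4. Transfer about 3 mg, still well hydrated, to a 3.2 mm sapphire rotor and cool it to about 100 K.
5. Acquire two carbon cross-polarization spectra that differ only in whether the microwaves are on. Divide the on intensity by the off intensity at 99–105 ppm. These anomeric peaks report on the wall, whereas glycerol can be enhanced even in a failed sample.
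6. Measure the polarization buildup on those same peaks. You are hoping for 3–5 seconds and a ratio near 30.
7. If the wall ratio is low, especially with slow buildup or strongly enhanced solvent, grind again. If the solvent is unenhanced too, check the radical and microwaves. Book long runs only once the sample passes.

The evidence for this recipe is narrow, so your own test must settle whether it suits oyster mushroom. Fresh cells might also reduce the radical more than frozen, dialyzed material does. If that worries you, wash thoroughly and grind cold before you consider cutting the time. Since you care about native arrangement, repeat your room-temperature spectra after grinding and look for changes.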